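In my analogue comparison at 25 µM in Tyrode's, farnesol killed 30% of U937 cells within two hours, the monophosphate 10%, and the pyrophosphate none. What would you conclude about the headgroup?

Under these conditions, adding phosphates reduces acute toxicity, and the pyrophosphate headgroup is not required for killing. The simplest explanation is access: neutral farnesol readily enters and crosses membranes, whereas the charged phosphates do so much less easily. I wouldn't yet conclude that the pyrophosphate is inactive, because one concentration at one time gives only a provisional ranking.

The main uncertainty is dose. For farnesyl pyrophosphate, 25 µM is only about 11 µg/mL, and acute killing in Tyrode's can take tens of µg/mL, so you may be below its threshold. The calcium and magnesium in Tyrode's can also complex or precipitate it, lowering the available concentration. The monophosphate's 10% needs comparing with vehicle death and replicate scatter, and could partly reflect farnesol released by cell surface phosphatases.

Next, I'd run all three in twofold steps from about 6 to 200 µM, reading at 30 minutes, two hours and four hours in three independent experiments. Match solvent and cell density, keep albumin out because it binds these lipids, and include vehicle and detergent controls. Dilute directly from stock, avoiding concentrated intermediates in Tyrode's, and inspect cell-free wells for haze.

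Also try giving cells each compound in calcium-free saline for 10 minutes, then adding CaCl₂ to 2 mM. The pyrophosphate needs calcium to kill, but adding calcium last probably limits precipitation. This may not lower the dose needed in U937 cells, so include saline wells with calcium from the start.

If the ranking holds across the curves and formats while everything stays dissolved, you can say that phosphorylation lowers potency in U937 cells. If the pyrophosphate starts killing abruptly at higher doses, or with different timing, it may act by a separate mechanism. Annexin V with PI at the early times would help distinguish apoptosis from immediate membrane damage.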